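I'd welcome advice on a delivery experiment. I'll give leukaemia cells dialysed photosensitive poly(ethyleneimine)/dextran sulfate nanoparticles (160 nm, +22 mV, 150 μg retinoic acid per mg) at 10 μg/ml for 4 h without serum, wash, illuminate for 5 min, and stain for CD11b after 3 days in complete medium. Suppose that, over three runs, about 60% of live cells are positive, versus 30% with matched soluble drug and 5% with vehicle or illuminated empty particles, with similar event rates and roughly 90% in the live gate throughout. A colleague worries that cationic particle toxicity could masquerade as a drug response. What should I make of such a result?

I would take it as a real retinoic acid response, with the illuminated particles giving about twice the CD11b-positive fraction of matched soluble drug.

Poly(ethyleneimine) can injure cells, especially without serum, but if carrier injury were raising CD11b, the illuminated empty particles should raise it too. They sit at 5%, the same as vehicle. Selective survival is also a poor explanation, because enriching from 30% to 60% would require losing at least half the cells, which does not fit similar event rates and 90% viability throughout. The advantage is consistent with the particles carrying drug into the cells and retaining it through the wash.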